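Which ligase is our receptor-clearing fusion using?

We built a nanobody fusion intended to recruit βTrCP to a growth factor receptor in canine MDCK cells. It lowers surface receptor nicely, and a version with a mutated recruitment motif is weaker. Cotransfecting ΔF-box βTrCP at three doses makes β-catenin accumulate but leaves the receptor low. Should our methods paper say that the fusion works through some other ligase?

That claim could send readers away from the very ligase your fusion uses. ΔF-box βTrCP can leave a dependent target unrescued while stabilizing another substrate, so neither β-catenin nor a fourth dose settles it. The evidence for this failure comes from few settings, and you will have to check MDCK cells yourself.

Use CRISPR to remove both βTrCP1 and βTrCP2, sequence all alleles, and confirm that a known dependent target is protected. Then make two stable lines, each restoring one paralog. Recruiters can have preferences, as HIV-1 Vpu does for βTrCP2 when degrading CD4 and tetherin.

In the parental, knockout and restored lines, take surface receptor without fusion over surface receptor with fusion. A ratio that sinks toward one and climbs again with a restored paralog demonstrates a requirement.

Test your motif mutant throughout. The intact fusion should lose its advantage in the knockout, though a remaining advantage could mean the motif binds something else as well. Look for another ligase if the receptor still goes down in the validated knockout.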